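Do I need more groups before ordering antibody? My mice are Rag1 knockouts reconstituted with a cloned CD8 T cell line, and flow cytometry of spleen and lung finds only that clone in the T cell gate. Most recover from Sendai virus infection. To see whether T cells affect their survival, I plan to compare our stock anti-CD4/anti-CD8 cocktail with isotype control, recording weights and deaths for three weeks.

Your two groups are enough. A cocktail can mislead in animals carrying both CD4 and CD8 T cells, where removing one subset may leave a harmful response and removing both may look harmless. Findings differ across models, so anyone using such animals should check by including single depletions from the beginning.

Your mice carry only a CD8 clone. There are no CD4 T cells to restrain it or to be left behind, so for T cells the cocktail already amounts to a single depletion. Extra arms would duplicate the conditions you have. If you are buying fresh antibody, anti-CD8 alone will do.

Assign mice randomly, choose numbers for the smallest survival change you care about, and verify loss of the clone in a few lungs. Maintain depletion to the end, then use an ordinary two-sided log-rank test at 0.05 and give a confidence interval for the effect. Look at weight recovery and survivors' final lung virus as well, since the clone could speed resolution without altering deaths. Your conclusion will apply to these reconstituted mice.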